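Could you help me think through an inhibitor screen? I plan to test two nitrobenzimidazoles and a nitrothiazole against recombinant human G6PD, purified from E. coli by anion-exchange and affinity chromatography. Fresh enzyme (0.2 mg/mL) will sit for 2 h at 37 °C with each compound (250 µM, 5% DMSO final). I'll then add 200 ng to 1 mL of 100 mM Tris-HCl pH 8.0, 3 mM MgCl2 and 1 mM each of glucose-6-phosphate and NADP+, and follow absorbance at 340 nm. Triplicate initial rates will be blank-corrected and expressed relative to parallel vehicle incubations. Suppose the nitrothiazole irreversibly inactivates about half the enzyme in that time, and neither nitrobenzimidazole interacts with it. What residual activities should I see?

Let's start with what reaches the cuvette. At 0.2 mg/mL, 200 ng of enzyme is 1 µL, so we dilute the incubation a thousandfold. That leaves 0.25 µM compound and 0.005% DMSO in the assay.

We might worry that nitroheterocycles absorb near 340 nm, where we are watching NADPH form. With a rough extinction coefficient of 10,000 per molar per centimetre, though, the carryover adds only about 0.0025 absorbance units. That is a tiny, essentially constant offset, and we are measuring a slope. Dilution would also relieve most reversible inhibition, but irreversibly inactivated enzyme stays inactive.

Next we should consider the two hours at 37 °C in 5% DMSO, since human G6PD can lose activity when its structural NADP+ is depleted. The vehicle tube gets the same treatment, however. If it retained 80% of its activity and the nitrothiazole independently halved that to 40%, we would still read 50%. Background loss would have to leave very little measurable activity to spoil that comparison, which is unlikely with fresh enzyme at this concentration.

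Finally, will the rate track the amount of active enzyme? Taking a rough specific activity of 100 to 200 U/mg, we make 20 to 40 µM NADPH per minute, or about 0.12 to 0.25 absorbance units per minute. That is easy to measure and consumes only a few percent of either substrate in the first minute. Both start well above their Km values, so half the active enzyme gives half the initial slope.

We should therefore see about 50% residual activity with the nitrothiazole and about 100% with each nitrobenzimidazole, relative to vehicle.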